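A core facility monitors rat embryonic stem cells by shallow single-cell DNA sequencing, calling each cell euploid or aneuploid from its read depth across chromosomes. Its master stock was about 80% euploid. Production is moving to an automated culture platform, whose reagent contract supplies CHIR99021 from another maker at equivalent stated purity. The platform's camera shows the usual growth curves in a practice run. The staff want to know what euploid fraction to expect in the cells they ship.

Suppose each division yields an abnormal daughter with probability e. If all cells multiply equally and errors are not reversed, the euploid fraction after g generations is p = p₀(1 − e)^g. Total cell number is independent of e in this model, so the camera cannot measure it. The master stock supplies only p₀.

However, e can depend on who made the CHIR99021, enough to roughly double the aneuploid fraction in three passages. The evidence is sparse, so each source needs its own measurement.

Splitting one characterised vial equalises p₀. Growing both halves on the platform for at least three passages, changing only the maker, matches g and handling. Sequencing then estimates the source effect, d = p_old − p_new.

Each cell gives a yes-or-no call, so a fraction from n cells has variance p(1 − p)/n. Independent variances add, giving the approximate 95% interval:

d ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

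Detecting a 25-point drop takes about 55 cells per half. Keep production stock unexposed until p_new meets specification and the interval's upper end is tolerable.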